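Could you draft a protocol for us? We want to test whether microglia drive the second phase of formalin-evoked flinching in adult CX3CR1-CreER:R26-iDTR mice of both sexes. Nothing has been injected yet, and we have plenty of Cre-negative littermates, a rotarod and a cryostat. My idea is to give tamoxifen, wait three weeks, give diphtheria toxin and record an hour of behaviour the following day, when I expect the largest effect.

The most important change is to record three days after the last toxin dose. Your three-week interval spares circulating monocytes and paw macrophages, yet dorsal root ganglion (DRG) macrophages will be ablated anyway. As they also promote pain, next-day recording risks inflating the microglial contribution by an unknown amount. They are still depleted on day 2 but reach control numbers on day 3, while spinal microglia remain largely absent over days 2–4.

1. Give both genotypes four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart, and wait at least three weeks.
2. Give both genotypes two toxin doses of 50 µg/kg, 48 hours apart. The second marks day 0.
3. Put a pilot group through this first, because evidence for the window is sparse. Take about six mice per point, before toxin and on days 2, 3 and 4. Count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin.
4. Express each density as a fraction of control. Adopt the earliest day with DRG and skin near one and the cord still low. Expect day 3.
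5. In the main cohort, check that rotarod performance and uninflamed mechanical and thermal thresholds match the toxin-treated littermates.
6. Inject formalin and record on the chosen day, so that the whole response follows DRG recovery.
7. Collect and stain all three tissues from the recorded mice. This is your evidence of selectivity. An intact first phase with a weakened second is insufficient, since clodronate depletion of macrophages can look the same.

If you add intraperitoneal clodronate as a control, stain those ganglia as well, because it can leave their macrophages in place. When reporting, explain that restored numbers do not guarantee restored function, and that loss of brain microglia prevents you from locating the effect in the cord.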